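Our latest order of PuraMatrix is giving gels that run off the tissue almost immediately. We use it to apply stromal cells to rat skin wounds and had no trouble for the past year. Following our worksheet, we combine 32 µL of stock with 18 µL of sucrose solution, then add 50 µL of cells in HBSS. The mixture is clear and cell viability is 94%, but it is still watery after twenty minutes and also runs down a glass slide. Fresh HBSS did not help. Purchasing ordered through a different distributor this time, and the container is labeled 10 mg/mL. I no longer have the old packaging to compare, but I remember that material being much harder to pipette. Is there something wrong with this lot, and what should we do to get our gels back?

The lot is probably fine, and you most likely have a weaker stock than before. Your worksheet looks written for 2.5% peptide, since 32 µL of that in 100 µL gives 0.8%. The new stock is 10 mg/mL, or 1%, so you now get only 0.32%. That would explain the clear, runny mixture, the healthy cells and the easier pipetting. An old invoice or certificate of analysis should confirm the previous strength.

For a quick check, mix 80 µL of the new stock with 20 µL of HBSS, without cells, and put it on a slide beside your current recipe. Gently add a little more HBSS around each, wait five to ten minutes and tilt. If the stronger one holds, concentration is the problem.

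The cleanest fix is to reorder the 2.5% material, specifying the concentration, and keep your validated recipe. That is what I'd do if these animals belong to an ongoing study.

To use what you have, combine 80 µL of stock with the same number of cells in 20 µL, which restores 0.8%. The stock is acidic and essentially in water, so this is harsher on cells. Dissolve sterile sucrose in the stock to about 8 to 10% to protect them osmotically, accepting a slight dilution, and suspend the cells in 10% sucrose. Don't neutralize the stock with NaOH, which clumps the peptide and can kill more cells. Mix quickly, apply at once and drip HBSS gently over the top, since you've removed the salt that triggered setting. Check viability at thirty minutes and retention on spare skin before using it in rats. If viability drops, try 60 µL of stock with 40 µL of cells, which is gentler but at 0.6% may be too soft to stay on.

If the 0.8% test also stays liquid, check the expiry and shipping history, and ask the distributor for a replacement. Either way, add the stock and final concentrations to the worksheet, and flag any animals already treated with this order, because they probably retained fewer cells.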